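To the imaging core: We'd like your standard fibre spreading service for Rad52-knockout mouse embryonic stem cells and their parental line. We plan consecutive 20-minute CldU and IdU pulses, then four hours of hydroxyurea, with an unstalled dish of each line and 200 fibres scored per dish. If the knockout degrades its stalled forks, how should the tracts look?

Reply: A difference in replication speed between the lines is the usual concern, but your unstalled dishes give each its own baseline.

Less obviously, you are measuring loss with a stain that only asks whether anything is left. Where material is present in duplicate, half can vanish without changing that answer. The arm of a reversed fork contains two labelled strands, so removing one leaves the stained length unchanged. This appears to occur in RAD52-inhibited human fibroblasts, possibly because RAD52 normally helps MUS81 trim the leftover flap. We can only suspect it in your stem cells, but their tracts could look normal despite degradation, and you would wrongly dismiss a role for Rad52.

Please add S1 nuclease digestion, which converts the loss of one strand into a shorter tract. Permeabilise the attached cells for 5–10 minutes in buffer with 0.5% Triton X-100, then wash with PBS and S1 buffer. Treat paired dishes with 20 U/mL S1 or buffer alone for 30 minutes at 37°C, then wash, scrape and pellet them for us. Include dishes given 50 µM mirin during the stall. If MRE11 is causing hidden degradation, digested knockout tracts should be shorter than digested parental ones, relative to their baselines, and mirin should restore them.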